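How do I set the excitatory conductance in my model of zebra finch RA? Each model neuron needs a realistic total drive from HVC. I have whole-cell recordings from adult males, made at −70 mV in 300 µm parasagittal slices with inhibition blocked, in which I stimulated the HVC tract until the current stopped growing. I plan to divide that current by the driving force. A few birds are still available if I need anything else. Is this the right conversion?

Best answer: The conversion is fine, but your currents are probably too small. Although HVC and RA lie similarly far from the midline, their connecting axons can leave a parasagittal slice, so your model would inherit missing inputs. Halve your remaining brains and glue each hemisphere, medial face down, to a ramp of about 26°, dorsal edge downhill. That angle has only anecdotal support, so initially cut one hemisphere flat for comparison. Calculate conductance from whichever plane gives larger maximal currents under identical conditions, and treat it as a lower bound.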